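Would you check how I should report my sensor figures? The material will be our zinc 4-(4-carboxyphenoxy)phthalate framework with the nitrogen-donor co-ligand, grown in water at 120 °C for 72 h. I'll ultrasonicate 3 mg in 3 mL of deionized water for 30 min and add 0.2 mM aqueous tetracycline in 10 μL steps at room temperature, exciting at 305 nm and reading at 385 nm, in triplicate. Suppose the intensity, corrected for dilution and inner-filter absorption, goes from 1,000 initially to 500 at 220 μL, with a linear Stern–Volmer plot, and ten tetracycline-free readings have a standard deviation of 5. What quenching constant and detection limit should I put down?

Let me start with the concentration in the cuvette. Your 220 μL of 0.2 mM stock contains 44 nmol of tetracycline, and the total volume is 3.22 mL, which gives 13.7 μM. At that point I₀/I is 1,000/500, or 2. Since the plot is linear and I₀/I = 1 + Ksv[Q], Ksv is the reciprocal of that concentration, 7.3 × 10⁴ M⁻¹.

Before assigning all that to tetracycline, I wonder whether the additions could shift the pH enough to disturb zinc–ligand binding, since the water is unbuffered. Deionized water exposed to air is usually around pH 5.5 to 6. Even if you use the hydrochloride and each molecule releases a proton, 14 μM would only bring it to roughly pH 5. You also have 3 mg of framework, containing very roughly ten micromoles of carboxylate groups, against 0.044 micromoles of added acid. That is far too little to disrupt enough coordination to halve the emission, so pH doesn't change the calculation.

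For the detection limit, 3σ/slope needs the noise and slope on the same scale. Your standard deviation of 5 is in intensity units, whereas the Stern–Volmer slope describes a ratio. Near the blank, the standard deviation of that ratio is 5/1,000, or 0.005. The limit is therefore 3 × 0.005 divided by 7.3 × 10⁴ M⁻¹, or about 2.0 × 10⁻⁷ M. As a check, the initial intensity slope is about 73 units per μM, and a 15-unit drop corresponds to the same 0.2 μM.

I'd put down Ksv = 7.3 × 10⁴ M⁻¹, with the standard deviation from your triplicate fits, and a 3σ detection limit of about 0.2 μM in deionized water at room temperature.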